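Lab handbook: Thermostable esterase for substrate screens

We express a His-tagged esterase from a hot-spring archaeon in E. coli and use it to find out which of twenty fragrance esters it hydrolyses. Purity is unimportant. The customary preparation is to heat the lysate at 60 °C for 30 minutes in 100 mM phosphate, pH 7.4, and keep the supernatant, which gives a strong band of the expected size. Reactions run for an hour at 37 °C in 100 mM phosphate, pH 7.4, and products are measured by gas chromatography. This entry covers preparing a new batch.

The reactions run at pH 7.4, in the same buffer in which the enzyme is heated, so heat enrichment is a sound choice here.

The time to worry is when a preparation heated at neutral pH goes into an acidic assay. It can then largely precipitate, making accepted substrates look inactive. The evidence is thin and concerns an archaeal reductase at pH 5.5, for which the remedy is unheated metal-affinity purification, elution at pH 7.4 and acidification only at reaction assembly. Our esterase undergoes no such shift, so prepare it as usual.

1. Calculate the enzyme needed as mg = µM × mL × kDa / 1000, using the total reaction volume. Grow some extra culture to cover controls and handling losses.
2. Lyse the cells in 100 mM phosphate, pH 7.4, and clarify. Using the assay buffer throughout avoids a later exchange.
3. Heat a small portion at 60 °C for 30 minutes. Many host proteins denature and aggregate, while a thermostable enzyme should stay dissolved.
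4. Cool it, centrifuge it and keep the supernatant. Estimate the esterase concentration from its gel band, because total protein includes surviving host proteins.
5. Hold an aliquot at the final assay concentration, at pH 7.4 and 37 °C, for an hour. Centrifuge it and compare supernatant and pellet by SDS-PAGE. This routine pilot shows whether the enzyme stays dissolved for as long as it is needed.
6. Confirm turnover of a known ester, since soluble protein is not necessarily active. Once both checks pass, heat and clarify the remaining lysate in the same way.
7. Run the twenty esters alongside the known substrate and a heated empty-vector extract. These controls show that the batch works and reveal any hydrolysis due to the buffer or host enzymes.

There is no need to add a resin step for this screen.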